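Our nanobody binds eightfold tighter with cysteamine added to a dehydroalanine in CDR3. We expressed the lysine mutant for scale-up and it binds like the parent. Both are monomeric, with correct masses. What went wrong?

Probably nothing went wrong with the expression. Cysteamine addition gives thialysine, and a gain made this way may not transfer to lysine. My first suspect is stereochemistry. Addition to dehydroalanine usually gives both D and L residues, whereas the ribosome gives only L. If the D epimer favours a better CDR3 conformation, lysine cannot reproduce it. The reactions might also subtly rearrange the loop. Neither explanation is established, and neither would show in the mass.

The other good candidate is the sulfur, which alters side chain geometry and lowers the amine pKa by roughly one unit.

To distinguish them, alkylate the cysteine precursor with 2-bromoethylamine, which gives only L-thialysine. Start with about 50 mM reagent at pH 8.5 and room temperature, following the 43 Da gain by LC-MS over several hours to overnight. Compare it with the parent, lysine mutant and original conjugate in one SPR or BLI run, watching off-rates because they are independent of concentration errors. Include lysine mutant taken through the dehydroalanine procedure to test whether treatment alone helps.

If the L-thialysine protein binds tightly, thialysine itself is responsible and you have a simpler route to scale up. If it binds like the parent, suspect the D epimer or an altered loop. Biphasic dissociation of the original conjugate would support a mixture. Peptide map that conjugate to confirm the modification site and native disulfide, since intact mass can miss rearrangements.

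Until an alternative matches the conjugate, plan on scaling the dehydroalanine route, checking each batch's affinity because the epimer ratio may vary.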